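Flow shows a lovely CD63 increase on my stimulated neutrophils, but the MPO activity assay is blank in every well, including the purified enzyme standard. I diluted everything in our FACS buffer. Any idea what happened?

The likeliest culprit is sodium azide in your FACS buffer. Many recipes contain 0.05 to 0.1%, which strongly inhibits haem peroxidases such as MPO while leaving antibody staining intact. The blank standard shows that the assay itself failed, so your cells probably degranulated perfectly well.

Check the recipe, then dilute fresh MPO stock into FACS buffer and plain PBS side by side and add substrate. If only the PBS well develops, you have your answer. Include a well with a little azide-free HRP to test the detection reagents, in case both MPO wells stay blank:

- If HRP is also blank, suspect old or omitted peroxide first, then the substrate. Make both fresh, since dilute peroxide keeps poorly.
- If HRP works, suspect inactive MPO stock or unsuitable conditions. Try a new aliquot and check the pH and peroxide dilution, because excess peroxide inactivates MPO.
- If you see colour but get no reading, check the wavelength. TMB is read at about 650 nm when blue and 450 nm after acid.

For the repeat, stimulate the cells in phenol red-free HBSS with calcium and magnesium, without azide or serum, and dilute the standard in the same buffer. About 200,000 cells in 100 µL is a good start. Chill, spin and collect the supernatant before the cells meet any FACS buffer. Follow your kit's conditions, or use roughly 1 mM TMB and 0.3 mM peroxide in acetate buffer at pH 5.4, stopping with acid after 5 to 10 minutes. Include cells lysed in 0.1% Triton X-100 so that you can report percent release.

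Any supernatant that never touched FACS buffer is worth rerunning. I wouldn't trust activity in the exposed samples even after buffer exchange, but keep them, because an MPO sandwich ELISA can usually still measure the protein. Choose one that washes the sample away before the HRP conjugate goes in, as azide inhibits that too.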